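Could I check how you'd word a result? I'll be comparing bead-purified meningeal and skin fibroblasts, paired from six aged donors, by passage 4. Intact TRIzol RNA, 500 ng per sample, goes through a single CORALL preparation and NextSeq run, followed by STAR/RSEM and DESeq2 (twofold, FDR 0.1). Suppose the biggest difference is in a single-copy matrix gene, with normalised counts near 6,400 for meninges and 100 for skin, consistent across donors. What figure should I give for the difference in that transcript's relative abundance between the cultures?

Let's start with the arithmetic: 6,400 over 100 is 64, or six doublings. Before we write that down, we should ask whether the measurement could have manufactured a gap that size, since extreme hits are a natural place to look for artefacts.

Library preparation and sequencing do favour some transcripts over others, through priming, GC content and amplification. But we're comparing the same transcript in both cultures, so those efficiencies appear above and below the line and largely cancel. To create this result, they would have to differ by tens of times between sample types, in the same direction in all six donors. With intact RNA, equal and ample input, and one preparation and run, we have no plausible source for that. Residual bias of roughly tens of percent would barely move us on this scale.

Next, could the analysis be responsible? Reads can be misassigned among close paralogues, but a single-copy gene gives STAR and RSEM little ambiguity at gene level. DESeq2 takes its size factors from the median across thousands of genes, so a few abundant matrix transcripts won't drag the normalisation far between two fibroblast populations.

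Finally, is the denominator solid? Ratios become unstable when the lower value is a handful of reads, but 100 counts carries only about 10% counting noise per sample. Any stray reads from the meningeal libraries would raise the skin value and slightly understate the difference. Picking the top hit can flatter an estimate a little, but hardly matters with such a large, consistent effect.

So we can say that the transcript's relative abundance was about 64-fold higher in cultured meningeal fibroblasts than in donor-matched skin fibroblasts, a log2 fold change of about 6. In the final text, we give the estimate from the donor-paired DESeq2 model, which should be close to that, with its confidence interval and adjusted P value.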